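On a quick reading, low output from cells given four plasmids looks like a feeble set of genes. But if the cells were picked by one marker, many aren't expressing all four. Why remains unknown. Those incomplete cells pull down the average, and the genes get blamed for a shortfall in coverage.

What I take from this is that I can't interpret the size of an effect until I know which cells express what is supposed to cause it.

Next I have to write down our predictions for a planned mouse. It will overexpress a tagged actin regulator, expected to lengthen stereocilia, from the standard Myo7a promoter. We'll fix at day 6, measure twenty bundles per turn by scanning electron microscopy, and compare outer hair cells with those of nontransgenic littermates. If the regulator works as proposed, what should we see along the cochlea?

A positive genotype is my single marker here, and I'd be letting it certify every bundle that I measure. The difference is that these nonexpressing cells have a known address. I expect at most modest lengthening at the apex, little in the middle and essentially none at the base. Pooling would make the regulator look weak, while separating turns would falsely suggest that basal bundles resist it.

That gradient belongs to the promoter. It reproduces the canonical Myo7a isoform only, with strong expression in inner hair cells, weak expression in apical outer hair cells and virtually none in basal ones, whose MYO7A probably begins at another site. I'll recommend replacing it with a CAG cassette whose loxP-flanked stop is removed by Gfi1-Cre. At day 6 we should measure the positive fraction and the tag-to-MYO6 ratio for each hair cell type and turn, before comparing any lengths.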